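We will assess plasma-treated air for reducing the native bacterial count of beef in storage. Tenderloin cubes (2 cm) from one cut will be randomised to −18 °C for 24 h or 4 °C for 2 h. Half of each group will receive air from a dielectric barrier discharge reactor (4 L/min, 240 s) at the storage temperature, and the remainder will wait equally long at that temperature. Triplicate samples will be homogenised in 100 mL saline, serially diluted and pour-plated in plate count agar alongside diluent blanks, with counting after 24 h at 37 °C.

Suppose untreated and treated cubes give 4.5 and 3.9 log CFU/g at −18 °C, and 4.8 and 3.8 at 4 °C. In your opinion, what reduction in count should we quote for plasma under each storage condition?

Let's put the four numbers in a square, with storage condition down the side and treatment across the top. The untreated frozen cubes sit 0.3 log below the untreated chilled ones, so we should ask whether freezing has killed or injured bacteria and inflated the apparent plasma effect. A loss of that size is plausible, but both halves of the frozen group go through the same freezing and thawing. When we subtract along that row, the shared loss drops out. We would only miscredit it to plasma by comparing the frozen 3.9 with the chilled 4.8.

Next, our controls wait without a gas stream, so could airflow alone explain the drop? We pass just 16 litres of cold air over moist or frozen meat in four minutes. It would have to remove or kill most of the attached bacteria to account for these results, and such slight drying is very unlikely to do that.

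Then we look at the plates. Incubating for 24 h at 37 °C will miss some cold-adapted spoilage organisms and slowly recovering cells. That defines what we have measured, so we should state the incubation conditions and avoid translating the result directly into shelf life. It still gives us a fair comparison of counts obtained by the same method.

So we quote each reduction against its own control. At −18 °C for 24 h, 4.5 minus 3.9 gives a 0.6 log reduction, or about 75%. At 4 °C for 2 h, 4.8 minus 3.8 gives a 1.0 log reduction, or 90%. We label these as reductions in aerobic plate count under the two storage conditions, since holding time differs as well as temperature.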